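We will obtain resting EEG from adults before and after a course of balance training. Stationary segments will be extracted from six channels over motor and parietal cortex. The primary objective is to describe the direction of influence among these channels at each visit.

Partial directed coherence will be cross-checked because sparse nonlinear coupling can produce network-wide false positives despite phase-surrogate testing. Our comparator, partial mutual information on mixed embedding (PMIME), will identify drivers by accumulating the lags most conditionally informative about each channel's future until gains lose significance. A markedly denser, discordant linear network will be considered wholly suspect. Because PMIME can miss frequency-specific coupling, discordance will not prove nonlinearity, and cases suggesting both will be declared inconclusive. Given inconsistent results across laboratories, we will validate both against known networks simulated to match our data.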